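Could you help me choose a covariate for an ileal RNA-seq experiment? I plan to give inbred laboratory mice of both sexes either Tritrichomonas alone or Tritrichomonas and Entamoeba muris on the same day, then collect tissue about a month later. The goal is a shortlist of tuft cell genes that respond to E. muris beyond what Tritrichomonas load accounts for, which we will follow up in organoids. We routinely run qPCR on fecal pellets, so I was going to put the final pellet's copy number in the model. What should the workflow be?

Use Tritrichomonas copies in cecal contents as your covariate. In C57BL/6J mice four weeks after simultaneous infection, E. muris lowers cecal copies and ileal Pou2f3 and Sucnr1 transcripts without lowering fecal copies. Cecal burden predicts roughly half or more of the variation in those transcripts, while feces show no clear relationship. If your mice behave similarly, adjusting for pellets would leave load-related genes on your shortlist.

1. Collect cecal contents, feces and distal ileum from every mouse, and record its sex.
2. Suspend about 150 mg of contents or feces in 1.5 mL of stool lysis buffer. Bead-beat for 30 seconds, heat at 95°C for five minutes, bead-beat again and purify the DNA.
3. Run Tritrichomonas 18S ribosomal DNA qPCR against purified amplicon diluted from 10⁷ copies to one. Standard copies/µL equal (ng/µL × 6.022 × 10¹⁴)/(660 × length in base pairs). Report copies rather than organisms.
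4. Plot each mouse's Pou2f3 and Sucnr1 against cecal and fecal copies separately. This checks the pattern in your strain.
5. Fit each gene's expression against cecal burden, group and sex. A line shared by both groups fits a burden explanation, whereas a gap at comparable burdens suggests something additional.

Two tempting shortcuts fall short. Cecal succinate follows burden weakly and stays high even when the response weakens. Ileal contents often fail to amplify and agree poorly with cecal burden in naturally colonized mice.

The likeliest reading of a weaker tuft response is that E. muris acts mostly by reducing Tritrichomonas, though cecal load might only be a marker of how much succinate reaches the ileum, and some suppression of tuft cells could contribute. Take forward to organoids the genes that still differ between groups at comparable cecal burdens.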